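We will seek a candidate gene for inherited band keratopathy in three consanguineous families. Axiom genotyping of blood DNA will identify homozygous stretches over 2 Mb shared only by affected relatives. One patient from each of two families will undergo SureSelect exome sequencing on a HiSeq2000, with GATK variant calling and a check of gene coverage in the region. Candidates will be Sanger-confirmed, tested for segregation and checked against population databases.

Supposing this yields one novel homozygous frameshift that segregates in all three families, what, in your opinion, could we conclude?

The design suits a rare recessive disorder. Homozygosity mapping narrows the search independently of sequencing, the coverage check guards against missed exons in the interval, and Sanger sequencing confirms the variant and its segregation, including in the family that had no exome.

Exome capture does leave most intronic sequence unread, so could a deep intronic splicing mutation be the real cause? The same novel frameshift in three families suggests a shared founder haplotype, and a hidden variant on that haplotype would segregate equally well. However, the frameshift would then have to be a bystander. That requires a short shared interval to carry both a novel, homozygous, probably protein-disrupting allele and a separate, unseen pathogenic one. Novel homozygous frameshifts are uncommon, and very few deep intronic changes disrupt splicing, so this is much less likely than the frameshift being responsible. It would deserve more weight if the interval had yielded no convincing coding variant, but here it has yielded exactly one.

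The evidence is also well matched to the aim, which is to nominate a gene. Independent alleles in unrelated patients, or functional work, would be the usual next step towards establishing the gene–disease relationship.

We could conclude that the gene is a strong candidate for autosomal recessive band keratopathy, and that the frameshift is the likely cause in these three families, probably through loss of function of an allele inherited from a common ancestor.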